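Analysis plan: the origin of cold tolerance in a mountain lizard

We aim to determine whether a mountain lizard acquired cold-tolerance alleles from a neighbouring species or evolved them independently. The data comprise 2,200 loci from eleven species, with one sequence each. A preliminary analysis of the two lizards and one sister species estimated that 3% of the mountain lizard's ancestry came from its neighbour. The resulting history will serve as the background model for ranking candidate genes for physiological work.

Before ranking genes, we will test the 3% event itself. With single sequences, decisive support this slight in magnitude can depend on which species and other exchanges are modelled.

We will start bpp runs with all eleven species first, then analyze triplets and sets of about five containing lineages involved in major exchanges elsewhere. Intermediate and full sets will be fitted with and without those exchanges. We will adopt the event only if Bayes factors consistently exceed 100, including with all species. Conflicting verdicts will leave it unresolved, and genes will be ranked under both histories.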